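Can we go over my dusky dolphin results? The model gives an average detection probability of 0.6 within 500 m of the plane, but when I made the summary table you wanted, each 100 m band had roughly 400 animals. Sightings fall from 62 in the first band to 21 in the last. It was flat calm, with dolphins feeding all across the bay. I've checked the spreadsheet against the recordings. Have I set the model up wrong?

Your model is probably set up correctly, but I suspect the way groups were defined changes with distance. Mean group size rises from about 6.5 in the first band to 19 in the last, while animal totals stay level. With feeding dolphins scattered everywhere, observers can easily split nearby animals into small groups and lump distant ones. The model reads fewer sightings as missed groups and corrects for dolphins already counted, so applying 0.6 with your overall mean group size could inflate abundance by about two thirds.

The other candidate is size bias, where small distant groups really are missed. That usually makes animal totals fall too, although a few big groups could mask it, so bootstrap the transects to see how much decline could be hidden. Plot group size against distance. Lumping produces more large groups far out, whereas size bias leaves their numbers steady as small ones disappear. Ask the observers how they separated groups, too.

If it's lumping, analyse individuals as a strip count out to 500 m on each side, with variance from the transects. If it's size bias, add log group size as a detection covariate. That covariate won't fix lumping, however well it fits. Compare either result with a strip estimate from the inner 200 m, which is also your fallback. All of these still miss submerged or overlooked dolphins, so report a relative index unless you can correct for both.

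Next flight, use a fixed grouping rule, or count individuals by distance band when they're spread out.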